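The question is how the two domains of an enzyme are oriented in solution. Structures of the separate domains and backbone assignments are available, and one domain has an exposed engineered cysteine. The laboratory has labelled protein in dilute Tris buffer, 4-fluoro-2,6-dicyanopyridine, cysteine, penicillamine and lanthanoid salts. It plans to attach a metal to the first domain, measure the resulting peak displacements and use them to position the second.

A nucleus at polar coordinates r, θ and φ in the metal's tensor frame experiences the pseudocontact shift

δ = [Δχax(3cos²θ − 1) + 1.5Δχrh sin²θ cos2φ]/(12πr³).

Inferring orientation from δ thus presupposes one well-defined metal site. That site forms through two successive nitrile condensations. If each is approximately first order with excess aminothiol, the finished fraction is

f = 1 − [k₂exp(−k₁t) − k₁exp(−k₂t)]/(k₂ − k₁).

This approaches one only when both k₁t and k₂t are large. Related cyanopyridine chemistry suggests that millimolar cysteine would suffice, but without salt even the first step barely proceeds overnight. With salt, the second still tends to lag below 100 mM aminothiol. Missing shifts could then be mistaken for a distant or mobile domain. The preparation must therefore supply both salt and concentrated aminothiol.

1. Reduce the enzyme and remove the reductant. React 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C and pH 7.5.
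2. Wash out the reagent with 50 mM Tris-HCl, 300 mM NaCl, pH 7.5.
3. Drive both condensations for 30 minutes at 25 °C, using final concentrations of **0.5 M aminothiol and 300 mM NaCl**, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5.
4. Count the additions, n, from the total mass gain, which is 127 + 104n Da for cysteine or 127 + 132n Da for penicillamine. Require n = 2, and otherwise revisit those two concentrations first. The salt dependence is known only qualitatively, so test any milder conditions with time courses.
5. Only then lower the salt. Calculate concentration as A₂₈₀/[(εprotein + εtag) × path length], where εtag is 6850 M⁻¹ cm⁻¹ for cysteine or 5400 for penicillamine.
6. Load about 0.6 lanthanoid ions per tag, as much more risks broadening and precipitation. Measure shifts against a diamagnetic reference.
7. Fit the metal position and tensor to the first domain, then move the second to match its shifts. Repeat with the other aminothiol, whose different tensor helps resolve ambiguous orientations.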